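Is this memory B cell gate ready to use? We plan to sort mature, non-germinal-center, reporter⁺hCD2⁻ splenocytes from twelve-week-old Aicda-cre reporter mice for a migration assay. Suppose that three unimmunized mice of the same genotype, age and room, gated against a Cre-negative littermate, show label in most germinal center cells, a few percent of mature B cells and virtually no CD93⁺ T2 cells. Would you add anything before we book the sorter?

**Best answer:** No. Extra memory markers become necessary when B cells acquire the label before they mature. That happens in young, unimmunized BAC Aicda-cre/Rosa26-LacZ mice, whose splenic T2 cells are positive about as often as their mature B cells. Results differ between labs, so each colony needs its own transitional check, and the readings you describe would be exactly that check. Your T2 cells are essentially blank, while the well-labeled germinal centers show that the reporter responds to activation. Book the sorter and collect reporter⁺hCD2⁻ cells as planned.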